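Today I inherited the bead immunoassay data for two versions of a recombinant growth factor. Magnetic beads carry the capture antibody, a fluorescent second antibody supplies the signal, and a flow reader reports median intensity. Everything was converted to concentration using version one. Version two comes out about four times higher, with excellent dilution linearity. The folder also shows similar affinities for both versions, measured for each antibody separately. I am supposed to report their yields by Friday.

Beads still make a sandwich, and I have nothing showing equal detection after capture. Capture could change a distant epitope, though I cannot assume that. A constant response difference could explain this whole gap while preserving linearity.

I need both versions purified from our own process, with concentrations from A280. I will run them side by side in sample matrix and give each its own calibration. If version two's apparent-to-known ratio on the old curve is steady across dilutions, I can divide its existing results by that ratio. Until then, I will mark the ranking unverified.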